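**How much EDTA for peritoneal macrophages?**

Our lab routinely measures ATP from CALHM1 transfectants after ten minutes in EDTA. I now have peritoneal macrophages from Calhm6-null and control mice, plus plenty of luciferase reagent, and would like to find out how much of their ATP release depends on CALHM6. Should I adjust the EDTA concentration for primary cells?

**Best answer:** Leave it out. Brief chelation yields no detectable ATP through CALHM6, even at high expression, probably because the protein remains intracellular until recruited to the surface.

Keep the cells in normal calcium-containing medium, add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to slow ATP breakdown, and sample after three hours at 37°C without changing the medium. Subtract each genotype's inhibitor-only baseline, then subtract the null's increase from the control's. Support for this recipe is limited, so try a pilot plate first.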